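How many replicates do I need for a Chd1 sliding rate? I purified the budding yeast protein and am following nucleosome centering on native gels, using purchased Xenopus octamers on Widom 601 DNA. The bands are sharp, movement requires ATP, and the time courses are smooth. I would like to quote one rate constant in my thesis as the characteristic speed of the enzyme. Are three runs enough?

Three independent runs are reasonable, but no amount of repetition will tell you whether frog histones are setting that speed. They do for another yeast remodeler, INO80, which is some 45 times faster on yeast nucleosomes. Frog nucleosomes also obscure its structural response to nucleotide while leaving its flank dependence intact, so a well-behaved assay proves little. That factor comes from one enzyme on an artificial sequence, and you need to check Chd1 yourself.

Make a small batch with all four yeast histones on your present DNA. Run it beside the purchased material with saturating enzyme in excess over nucleosomes. If either reaction outruns your pipetting, lower the temperature or ATP for both. Fit the centered fraction to y = p + (y0 − p)exp(−kt), with y0 the initial value, p the endpoint and k your rate.

Quote the matched rate and name the histones. For larger preparations, try yeast H2A, H2B and H3 plus Xenopus H4. That mixture works for INO80, but verify it against your all-yeast batch.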